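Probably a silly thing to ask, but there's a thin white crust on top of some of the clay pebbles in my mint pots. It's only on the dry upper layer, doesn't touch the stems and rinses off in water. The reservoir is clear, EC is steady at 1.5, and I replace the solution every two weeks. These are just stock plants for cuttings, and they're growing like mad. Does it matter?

No, it doesn't matter. That's mineral salt left behind as nutrient solution wicks up the pebbles and evaporates, and it's very common on expanded clay. A crust that sits only on the dry layer and rinses away fits that exactly, and with steady EC, regular changes and vigorous growth, your routine is working. Keep taking cuttings as usual.

If you'd like the pots to look tidier, either of these will do:

- Pour a jug of plain water over the top at a solution change, just before emptying the reservoir, so the salts leave with the old solution.
- Add another 2 to 3 cm of pebbles, so less moisture reaches the surface.

When you eventually repot, soak and rinse the pebbles before using them for fresh cuttings, since new roots are more sensitive to salt than established mint.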